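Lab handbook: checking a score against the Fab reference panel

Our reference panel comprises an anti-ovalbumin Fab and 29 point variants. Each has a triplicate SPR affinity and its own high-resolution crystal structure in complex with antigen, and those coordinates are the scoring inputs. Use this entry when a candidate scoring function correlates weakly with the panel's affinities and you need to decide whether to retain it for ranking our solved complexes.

Every complex here was solved experimentally. With modeled variants, a poor correlation can come from the building program, and you should try another before discarding the score. These coordinates never passed through such a program, so evaluate as usual.

1. Apply the score's standard preparation uniformly, so that structures are comparable.
2. Correlate scores with RT ln Kd, because that puts affinity on an energy scale.
3. Bootstrap over variants, because thirty points leave considerable uncertainty.
4. Drop the score for this use if the interval excludes useful performance. No rebuilding is needed.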